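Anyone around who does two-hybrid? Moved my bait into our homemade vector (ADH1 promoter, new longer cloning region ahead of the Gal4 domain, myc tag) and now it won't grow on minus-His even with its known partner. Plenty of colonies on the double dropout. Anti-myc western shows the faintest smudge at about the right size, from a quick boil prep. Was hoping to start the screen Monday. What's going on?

You're probably making too little bait, and I'd suspect the new cloning region, which now sits in the 5′ UTR. In order of likelihood:

1. The leader is blocking translation. NcoI, NdeI and SphI sites contain start codons, and palindromic polylinkers can form hairpins. Delete the region or restore the old leader.

2. The fusion has a cloning error. That smudge could be background, so sequence the whole plasmid, checking for upstream starts and the frame through Gal4, myc and bait. Pick another clone if it's wrong.

3. The fusion is unstable or extracts poorly. Repeat the western with a TCA prep, a loading control and a known myc-tagged protein. If you see breakdown products, restore the old linker arrangement.

Send the sequencing today, and transform the old and new baits side by side, each with the known partner and empty prey. Spot dilutions on double dropout and minus-His plates, starting without 3-AT. If only the old bait works, it's the vector. If neither does, check the plates and prey. Double dropout growth only shows that both plasmids are present.

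I wouldn't screen with this construct until the known partner works. Your best chance for Monday is the old vector, provided it passes the empty prey test for autoactivation, so streak that strain now.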